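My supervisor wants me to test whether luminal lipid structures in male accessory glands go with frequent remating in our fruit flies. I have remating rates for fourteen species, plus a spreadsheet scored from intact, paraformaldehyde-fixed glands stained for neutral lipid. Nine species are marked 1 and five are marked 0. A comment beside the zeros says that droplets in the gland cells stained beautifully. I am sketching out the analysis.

Those droplets only prove that stain reached the epithelium. If some species don't let it through, I could end up correlating remating with wall permeability. My five zeros therefore become question marks.

To resolve them, I need to slit glands and stain the retained secretion directly, with a slit positive species as my handling control. Lipid-stained structures earn a 1. A species gets its 0 back only if the exposed secretion stays dark, a chemically different dye agrees, and label-free differential interference contrast shows nothing like the positives' structures. Any disagreement stays missing data.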